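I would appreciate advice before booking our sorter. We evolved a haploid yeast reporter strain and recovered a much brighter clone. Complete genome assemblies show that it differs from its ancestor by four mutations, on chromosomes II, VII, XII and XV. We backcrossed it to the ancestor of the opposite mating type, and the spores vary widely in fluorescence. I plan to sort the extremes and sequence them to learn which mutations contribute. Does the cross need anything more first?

Go ahead as planned. Extra generations of unselected mating can help when linked alleles with opposite effects conceal each other, although labs report mixed benefits and you would need to test that in such a cross. Your four mutations lie on different chromosomes, so one meiosis already assorts them independently.

Collect haploids of one mating type, sort both 5% tails of size-corrected fluorescence, and sequence them alongside an unsorted sample. Compare each mutation's frequency between the tails, and confirm the shifts in an independent replicate.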